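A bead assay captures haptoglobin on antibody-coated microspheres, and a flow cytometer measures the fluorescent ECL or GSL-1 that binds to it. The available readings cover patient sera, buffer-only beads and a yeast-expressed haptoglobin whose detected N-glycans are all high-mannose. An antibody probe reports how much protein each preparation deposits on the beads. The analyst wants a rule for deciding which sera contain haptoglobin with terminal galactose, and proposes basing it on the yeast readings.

Lectin fluorescence counts all bound lectin, whatever holds it there. Below saturation, write S = B + C(g + u), where B is background, C is captured protein, g is galactose-dependent binding per unit protein and u is other binding.

The yeast form gives B + C × u(yeast). Lacking galactose removes g but does not constrain u. ECL, GSL-1 and EEL can bind high-mannose yeast protein, and for the first two, u(yeast) can exceed a galactosylated sample's g + u. A yeast-based threshold then hides true positives.

Digesting the sample itself removes g while retaining its own u. At equal capture, mock minus digested signal therefore estimates Cg. Use β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, verifying removal independently.

Allow for noise by setting the threshold at the digested replicates' mean plus three standard deviations, and require both a higher reading and loss on digestion. Investigate digests well above B, and use microvirin to flag ambiguous, mannose-rich samples.

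Laboratories disagree about this yeast binding, so measure u(yeast) on your own beads.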